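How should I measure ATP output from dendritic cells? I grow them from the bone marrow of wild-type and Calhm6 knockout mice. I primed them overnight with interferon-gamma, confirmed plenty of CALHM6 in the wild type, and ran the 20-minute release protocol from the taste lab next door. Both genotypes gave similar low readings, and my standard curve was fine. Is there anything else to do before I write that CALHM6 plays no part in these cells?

Yes, repeat it with a different collection method. A taste lab's protocol was probably designed for CALHM1 and works by taking calcium away. CALHM6 does not measurably release ATP under that treatment, however good the blot looks. Most of it appears to sit inside the cell until it is brought to the surface, where it could contribute to release. Your result leaves the question open.

The change that matters is to gather ATP over hours of activation, with its degradation inhibited the whole time.

1. Seed both genotypes equally, at roughly 150,000 cells per well of a 48-well plate. Skip the priming if you can, since in macrophages the stimuli below induce CALHM6 within two hours.
2. Keep the cells in normal culture medium containing calcium and magnesium. Leave out EDTA and EGTA.
3. Make a single addition that brings poly(I:C) to 50 µg/ml, LPS to 100 ng/ml and ARL 67156 to 1 mM. The ARL 67156 slows the enzymes that consume extracellular ATP.
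4. Set up resting wells of each genotype with just ARL 67156.
5. Leave everything at 37°C for three hours. Do not wash or feed, or you will lose what has built up.
6. Collect cell-free supernatant and run luciferase alongside nanomolar standards diluted in identical medium.
7. Subtract resting from stimulated values for each genotype, then subtract the knockout difference from the wild-type difference.

Expect any effect to be small, in the nanomolar range. Test for LDH so that you do not mistake dying cells for release, and carry an ATP spike through the incubation to see how much you lose, especially if you use serum.

The evidence behind this is slim and concerns macrophages, so try a time course in your cells. If you must use primed cells, still include both stimuli during collection, and treat that version as untested.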